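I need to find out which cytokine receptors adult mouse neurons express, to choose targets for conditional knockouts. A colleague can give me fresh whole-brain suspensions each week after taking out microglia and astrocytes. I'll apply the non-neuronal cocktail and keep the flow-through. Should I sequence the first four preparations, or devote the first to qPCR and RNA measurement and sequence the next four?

I would be assigning genes to a cell type using a tube of leftovers. Depletion leaves behind every cell it fails to recognise, and bulk RNA doesn't record which cell contributed what. Endothelium expresses plenty of cytokine receptors, so carryover could have me knocking out a gene in neurons that never expressed it.

I'll devote the first preparation to testing. The cocktail's record varies between labs, from at least 90% purity to substantial endothelial or oligodendrocyte contamination. I'll read Pecam1, Cldn5 and Olig2 against Map2. Lingering vascular signal means adding 10 µL of CD31 MicroBeads with the anti-biotin beads, and lingering Olig2 means trying anti-O4 depletion beforehand, then rechecking. With possible yields from about 24,000 cells to beyond 450,000, I'll let my own RNA measurement decide the libraries, going low-input below roughly 100 ng.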